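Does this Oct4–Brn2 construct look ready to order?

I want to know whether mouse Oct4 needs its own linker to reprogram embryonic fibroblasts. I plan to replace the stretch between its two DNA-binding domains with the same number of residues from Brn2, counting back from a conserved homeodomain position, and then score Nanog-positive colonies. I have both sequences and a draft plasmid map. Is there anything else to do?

Counting back equal numbers is common, but it fails when the basic clusters opening the homeodomains differ in length. A longer donor cluster gets its first residue transferred as "linker", adding a charge beside a DNA-binding element. That can make a partly active chimera look dead.

Mark the complete arginine and lysine run in each protein. Match the runs at both ends, putting a gap inside the shorter. Stop the Brn2 segment just before its run, and resume with the first residue of Oct4's, even if the protein's length changes.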